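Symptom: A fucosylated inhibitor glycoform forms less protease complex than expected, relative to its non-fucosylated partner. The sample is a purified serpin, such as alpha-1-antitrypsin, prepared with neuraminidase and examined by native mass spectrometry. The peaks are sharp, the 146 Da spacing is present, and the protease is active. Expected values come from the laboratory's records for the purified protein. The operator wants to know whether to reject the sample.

Check whether the expected values came from identically digested material. A retained sugar can lose its function: in antitrypsin M1V, desialylation abolishes core fucose's advantage with elastase, probably because the glycan tips mediate it.

Before rejecting anything, assay a control lot with and without complete digestion at one substoichiometric protease dose, three times independently. Calculate complex/free intensity for both glycoforms. If the digested pair agrees within tolerance, including uncertainty, assign it a single expected value. Validate each protein and variant individually, since desialylated antichymotrypsin keeps its fucose effect.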